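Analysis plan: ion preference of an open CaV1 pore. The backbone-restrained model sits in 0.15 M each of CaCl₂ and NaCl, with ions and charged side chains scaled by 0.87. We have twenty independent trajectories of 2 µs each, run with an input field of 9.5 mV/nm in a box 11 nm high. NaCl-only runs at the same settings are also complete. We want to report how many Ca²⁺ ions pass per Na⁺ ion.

Count the crossings in the existing trajectories and report their ratio as planned. Counting misleads when the voltage has been raised to speed up sampling, because near 200 mV a simulated calcium pore can lose almost all its preference. Here the effective voltage is V = fELz, the product of scaling factor, input field and box height. That gives 0.87 × 9.5 × 11, or about 91 mV, within the recommended range of about 100 mV or less. No additional voltage series is needed.

1. Confirm the usual model preparation: overlapping NBFIX corrections removed, the calcium radius fitted to a Ca–water oxygen distance of 0.242 nm, and the scaling factor tuned to experimental conductance near 100 mV. Validate against unfitted data, such as other cations.

2. Discard equilibration and count complete passages through the pore for each species. Inspect the replicates individually before pooling them.

3. Calculate each conductance as Nq/(tV), where N is the crossing count, q the unscaled ionic charge and t the analyzed time.

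4. Divide the Ca²⁺ count by the Na⁺ count. Equal cation concentrations make a concentration correction unnecessary.

5. Obtain an exact binomial 95% interval for the calcium fraction p of crossings, and convert each limit with p/(1 − p). A handful of Na⁺ events can leave the limits about tenfold apart. If none occur, report a lower bound. Gain any further precision by extending the runs at the same field.

6. Compare Na⁺ conductance and filter occupancy with the NaCl-only runs. An intact block should show about two resident Ca²⁺ ions and strongly suppressed Na⁺ flow.

7. For a free-energy cross-check, include the incoming third ion. Treat the barriers as qualitative support, since they omit the field and alternative pathways.

State the result as the selectivity of this modeled open state at 91 mV.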